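Substances that shun water or stick to themselves can produce less effect as you supply more. Take a detergent-like molecule binding to lipids from a bacterial surface. We follow it by the light from a probe that it dislodges. Keep adding it and the light peaks and declines, probably because the probe gets caught in mixed clusters.

Or put a hydrophobic antibiotic peptide in a hole in an agar plate. A little produces a halo free of bacteria, while a lot can produce none. That one is unexplained, so what these cases share is the shape of the curve.

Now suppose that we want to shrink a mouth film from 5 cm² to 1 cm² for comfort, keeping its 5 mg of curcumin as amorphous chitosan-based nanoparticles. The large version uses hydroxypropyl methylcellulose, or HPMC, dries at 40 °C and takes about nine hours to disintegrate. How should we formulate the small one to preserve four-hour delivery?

The dose sounds unchanged, but we have packed it five times as densely, and could pass the top of just such a curve. Loading is our concentration axis, and release is our halo. Curcumin probably builds up in the wet gel until it precipitates. Reusing the recipe would forfeit most of the delivery.

You cannot even count on each square centimetre releasing as much as before. In this slow HPMC, it can release less than half as much. Our size target rules out backing down the curve, so move to hydroxypropyl starch, which disintegrates in roughly six hours and restores release. A new plasticizer won't do it, nor will additives that improve lightly loaded films. Test the starch at 5 mg/cm² from the outset, beside the large original, and compare milligrams delivered over four hours.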